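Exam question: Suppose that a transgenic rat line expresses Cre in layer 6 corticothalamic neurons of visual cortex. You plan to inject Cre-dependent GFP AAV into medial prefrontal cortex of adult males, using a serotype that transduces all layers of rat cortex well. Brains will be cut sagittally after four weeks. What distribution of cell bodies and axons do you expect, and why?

Model answer: Viral tropism might ordinarily skew the result, but this serotype reaches every layer. The less secure step is carrying a driver's specificity from one region to another. Cortical areas differ in their cell types and gene regulation, so a transgene confined to one population in one area may be active in a different population elsewhere.

Here the evidence comes from visual cortex and the experiment is prefrontal. Layer 6 cells with thalamic axons are plausible, but someone who looked only for those could score a successful injection as a failure, or underestimate the corticothalamic pathway.

For this rat, that is a suspicion to test. Its basis is mouse Ntsr1-Cre, a layer 6 corticothalamic driver in primary cortex that gives divergent prefrontal results between labs. GN220 can label a small set of layer 5a neurons that densely innervate nucleus accumbens, with none in layer 6. A line listed as GN209 labels mainly the expected cells. The evidence is thin, and the role of founder line is untested.

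I would therefore confirm the rat's founder line and inject visual cortex in separate animals as a positive control. In the prefrontal cases, I would define layers with calbindin, Ctip2 and FoxP2, immunostain GFP, count labeled cells, and survey the whole brain, imaging accumbens as carefully as thalamus.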